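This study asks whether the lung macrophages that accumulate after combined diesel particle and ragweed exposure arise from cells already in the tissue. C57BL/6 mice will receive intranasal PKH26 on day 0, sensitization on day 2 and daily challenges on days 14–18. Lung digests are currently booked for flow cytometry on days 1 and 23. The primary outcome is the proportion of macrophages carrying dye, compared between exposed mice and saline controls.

A cell becomes PKH26-positive by taking up the original dose, inheriting dye at division or acquiring it later, possibly by eating labeled cells. Dendritic cells can gain it temporarily during allergen challenge, and any that enter a macrophage gate inflate the resident estimate. Days 1 and 23 could both miss that interval, and saline mice may never show it.

1. Add harvests on day 15 and on day 18 or 19. Each needs three or four labeled, exposed mice, matching labeled saline controls and an exposed mouse without dye to define autofluorescence. These harvests take priority for spare animals.

2. Use one panel throughout, covering dendritic cells, monocytes, eosinophils, neutrophils, and alveolar and interstitial macrophages. Negative monocytes and granulocytes cannot vouch for dendritic cells.

3. Draw gates with PKH26 hidden. Distinguish macrophages from dendritic cells by CD64 and MerTK, since CD11c, CD11b and MHCII overlap. Include Siglec-F to limit alveolar contamination of the interstitial gate.

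4. Report positive counts and the labeled fraction, calculated as positive cells divided by all cells in the gate. Dendritic cell numbers can drop as challenges start, so fractions alone may mislead.

5. Establish each macrophage compartment's baseline on day 1. Interstitial labeling is acceptable, and roughly a fifth of residents may start unlabeled.

6. Compare later samples with those baselines. Growing numbers at a steady fraction suggest local proliferation, to be corroborated with Ki67. A declining fraction suggests recruitment or dye dilution.

7. Accept specificity if non-macrophage populations remain near control levels during challenge. Otherwise, repeat the analysis with stricter dendritic cell exclusion and require independent evidence of residency.

These precautions rest on one dust mite model, and the timing of peak uptake is unknown. We will treat a single negative day as inconclusive and move the harvests if macrophage turnover peaks elsewhere with this exposure.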